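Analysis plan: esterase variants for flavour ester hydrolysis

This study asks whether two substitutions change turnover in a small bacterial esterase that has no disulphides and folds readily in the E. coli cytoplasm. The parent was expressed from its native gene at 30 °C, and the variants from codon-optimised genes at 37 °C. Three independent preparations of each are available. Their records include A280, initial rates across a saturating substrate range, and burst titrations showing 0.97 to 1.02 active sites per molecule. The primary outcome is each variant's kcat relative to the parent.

The existing preparations should be compared directly by ordinary Michaelis–Menten analysis. Differences in gene version and growth temperature are a concern chiefly for enzymes that struggle to fold, where impaired molecules can survive even affinity purification and depress apparent kcat severalfold. Such enzymes need a common gene background and temperature before a mutation is credited. This esterase folds readily, and every preparation titrates as fully active, so inactive protein is not inflating the enzyme concentrations and remaking the constructs is unwarranted.

We will fit v = Vmax[S]/(Km + [S]) by nonlinear regression for each preparation, adding a substrate inhibition term only if rates decline at high concentrations. Each Vmax will be divided by the titrated site concentration to give kcat.

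Variant-to-parent ratios will be estimated on the log scale with 95% confidence intervals, treating the preparation as the unit of replication. Km and kcat/Km will be secondary outcomes. Differences clearly exceeding the variation among preparations will be attributed to the substitutions, and the report will list expression conditions and active fractions.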